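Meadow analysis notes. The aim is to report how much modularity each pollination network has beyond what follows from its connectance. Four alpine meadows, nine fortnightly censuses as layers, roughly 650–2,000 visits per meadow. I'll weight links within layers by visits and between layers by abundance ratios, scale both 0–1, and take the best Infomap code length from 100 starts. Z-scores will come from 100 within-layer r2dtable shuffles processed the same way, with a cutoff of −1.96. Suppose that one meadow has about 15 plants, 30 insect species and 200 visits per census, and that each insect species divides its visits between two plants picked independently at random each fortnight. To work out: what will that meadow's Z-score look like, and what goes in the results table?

Infomap gives a short code length when a random walker stays within small groups of nodes for long stretches. Sparse networks trap the walker even when their links are placed at random, so a null for this question has to match the observed sparseness. However, r2dtable fixes only each species' visit total. It reallocates individual visits freely and does not preserve the number of links.

In this meadow, 30 insects with two plants each give 60 links out of 450 per layer, a connectance of about 0.13. Each insect makes six or seven visits on average, which a shuffle will scatter over roughly five plants. Null layers will therefore have something like 140–160 links, or a connectance near one third, somewhat less if visit totals are very uneven. The walker mixes much more freely in these layers, giving longer code lengths. Scaling the weights and taking the best of 100 starts do nothing to remove the extra links, and coupling the layers in the same way leaves that difference in place.

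The observed code length should thus fall well below a fairly narrow null distribution, giving a strongly negative Z-score, very likely far beyond −1.96. Yet partners were picked at random each fortnight, so there are no underlying groups. The score would reflect having only two partners per insect, which is the very effect I wanted to factor out.

This Z-score cannot go in the table as modularity beyond connectance. For all four meadows, I'll instead rewire each layer with degree-preserving swaps, keeping each insect's visit weights with its links, and rebuild the interlayer weights by the same rule. The table will give connectance, observed code length, null mean and SD, and the new Z-score. For this meadow I expect that score to fall within about ±2, reported as no evidence of modularity beyond that expected from connectance and degree.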